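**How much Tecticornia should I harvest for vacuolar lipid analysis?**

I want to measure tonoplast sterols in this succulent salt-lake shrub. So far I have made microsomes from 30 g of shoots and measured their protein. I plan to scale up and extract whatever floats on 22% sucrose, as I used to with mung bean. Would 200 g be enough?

**Best answer:** Check which band you need before scaling up. Salicornia bigelovii shoot tonoplast settles at an estimated 26–31% (w/w) sucrose, so your cushion would let most of it through. Tecticornia may or may not behave similarly. Spin microsomes through continuous 20–45% sucrose (100,000 × g, about 14 hours, 4°C), then measure sucrose, V-ATPase and contaminating membrane markers across twelve fractions. Put one step on each side of the density holding most of the V-ATPase and harvest their interface. That yield will tell you how much tissue to cut.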